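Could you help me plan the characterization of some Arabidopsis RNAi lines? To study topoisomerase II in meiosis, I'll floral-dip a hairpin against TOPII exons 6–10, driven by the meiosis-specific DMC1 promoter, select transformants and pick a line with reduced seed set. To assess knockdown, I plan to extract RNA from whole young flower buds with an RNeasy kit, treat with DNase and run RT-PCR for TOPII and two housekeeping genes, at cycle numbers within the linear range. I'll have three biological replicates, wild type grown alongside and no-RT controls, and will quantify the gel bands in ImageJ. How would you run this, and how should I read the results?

Let's draw a young bud and mark where the hairpin should act. We have small pockets of meiocytes, surrounded by anther walls, sepals, petals and pistil. Now we mark where TOPII is expressed, and we shade much of the bud, because dividing somatic cells need it too.

Suppose meiocytes supply roughly 5% of the bud's TOPII RNA. An excellent 90% knockdown would leave our total at about 95% of wild type, which gel densitometry cannot resolve. They would need to supply around a third of the transcript to give even a 30% drop, and that is unlikely. Housekeeping genes and linear cycling cannot undo this dilution. Leaky promoter activity or spreading silencing could give us a visible drop, but that would mostly report somatic knockdown.

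Next we look at the primers. If they sit within exons 6–10, we may amplify the hairpin transcript itself and hide any reduction, even with clean no-RT controls. We should place them outside that region, ideally spanning an exon junction.

Finally, choosing one line for poor seed set could select a T-DNA-associated translocation, which is common enough to matter and can cause semisterility by itself. We want several independent lines with the same defect.

So I would assess knockdown in the meiocytes themselves. We can immunostain staged meiotic spreads for TOPII, with ASY1 to identify prophase cells, and compare intensities with wild type at identical settings, using somatic nuclei as an internal comparison. For RNA, we can use RT-qPCR on extruded meiocytes or in situ hybridisation with a probe outside the hairpin. We then relate the loss to chromosome defects in DAPI spreads. Whole-bud bands will probably look close to wild type even if the RNAi works, so we should not reject a line on that basis, and a much weaker band should make us suspect silencing beyond meiosis.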